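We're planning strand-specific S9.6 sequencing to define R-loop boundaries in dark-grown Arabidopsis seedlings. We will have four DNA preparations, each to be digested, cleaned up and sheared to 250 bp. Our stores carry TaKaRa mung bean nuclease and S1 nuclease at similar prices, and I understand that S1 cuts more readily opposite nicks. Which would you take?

You are comparing the enzymes by what they cut, whereas your library will be made from what they leave. When a digest precedes capture, vigorous cleavage helps only so long as the object to be captured comes through unchanged.

In your experiment that object is the RNA–DNA hybrid, and S1's activity at nicks is no assurance of its survival. S1 gives shifted boundaries and poorer recovery of known peaks, so you would lose accuracy in the very measurement you want. Hybrid cleavage is the suspected reason, but remains unproven.

Take the mung bean nuclease. It degrades the displaced strand and opens the junctions, leaves the hybrids largely untouched, and gives strongly strand-specific maps. Set up each preparation with 5 U in 100 µl and leave it overnight at 37 °C. Then extract with phenol-chloroform, continue with shearing and capture, and call boundaries where read starts accumulate.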